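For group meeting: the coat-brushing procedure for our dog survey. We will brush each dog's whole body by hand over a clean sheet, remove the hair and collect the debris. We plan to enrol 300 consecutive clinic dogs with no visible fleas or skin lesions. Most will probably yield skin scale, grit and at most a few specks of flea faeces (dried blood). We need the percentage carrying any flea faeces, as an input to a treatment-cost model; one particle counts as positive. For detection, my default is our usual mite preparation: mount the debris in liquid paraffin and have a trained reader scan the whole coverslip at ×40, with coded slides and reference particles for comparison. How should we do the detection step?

Since one particle makes a dog positive, what matters is whether a lone speck gets from the coat to the reader and is then recognised. Coded slides deal with reader expectation, and excluding dogs with skin lesions removes the main source of other dried blood.

The first place to lose a speck is the discarded hair, because flea faeces lodge in it. A speck could also travel the other way, from the brush or sheet into the next dog's sample. Both matter at your threshold, whichever detection method you use.

Next comes the mount. Dried blood doesn't dissolve in liquid paraffin, so the particle will survive. However, whole-body debris may well exceed what lies thinly under one coverslip, and grit will prop the glass up. Scanning the whole coverslip is only exhaustive if everything fits. Otherwise you either subsample, missing lightly affected dogs, or read several slides for each of 300 animals.

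Then the reader has to identify it. An intact reddish coil is distinctive, but brushing can break faeces into irregular crumbs, and a thick crumb in transmitted light can look much like dark grit. Mites have anatomy to confirm them, whereas these fragments offer little for reference particles to match. With only a few specks per dog, I would expect doubtful calls to decide many results, and errors in either direction would go straight into your cost model.

What does distinguish the crumb is that it is blood. In water it releases pigment and makes a red-brown halo larger than itself, while mineral grit and scale do not. Soil may leave a muddy mark, but is unlikely to give the same spreading red stain. Paraffin suppresses this useful behaviour, and oiling the debris would hinder testing it afterwards. Wet paper also accommodates the entire sample.

I would therefore replace the paraffin mount with a wet-paper test. Spread all the debris thinly on damp white filter paper, press it gently, and read it with a hand lens after a fixed interval of about five minutes, keeping the samples coded. Count any speck with a diffusing red-brown halo as positive. Shake the hair out thoroughly over the sheet before discarding it, and use a clean, dry brush and fresh sheet for every dog.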